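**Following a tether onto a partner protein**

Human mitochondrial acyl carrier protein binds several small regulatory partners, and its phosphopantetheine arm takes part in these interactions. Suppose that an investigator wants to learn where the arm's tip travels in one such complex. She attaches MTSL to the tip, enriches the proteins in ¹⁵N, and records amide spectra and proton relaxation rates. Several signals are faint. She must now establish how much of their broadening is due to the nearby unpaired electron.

A relaxation difference isolates the electron's contribution only when both samples occupy the same conformations. On a flexible arm, even the similar label ATSL can create two restricted, long-lived states, doubling key peaks without any sign in the mass spectrum. The investigator should therefore finish her paramagnetic measurements and reduce that very sample with fivefold ascorbic acid for two hours at 25 °C. After checking pH and full signal recovery, she remeasures and subtracts the reduced rates from the paramagnetic ones. Evidence across proteins is sparse, so she also checks her reference against holo for doubling.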